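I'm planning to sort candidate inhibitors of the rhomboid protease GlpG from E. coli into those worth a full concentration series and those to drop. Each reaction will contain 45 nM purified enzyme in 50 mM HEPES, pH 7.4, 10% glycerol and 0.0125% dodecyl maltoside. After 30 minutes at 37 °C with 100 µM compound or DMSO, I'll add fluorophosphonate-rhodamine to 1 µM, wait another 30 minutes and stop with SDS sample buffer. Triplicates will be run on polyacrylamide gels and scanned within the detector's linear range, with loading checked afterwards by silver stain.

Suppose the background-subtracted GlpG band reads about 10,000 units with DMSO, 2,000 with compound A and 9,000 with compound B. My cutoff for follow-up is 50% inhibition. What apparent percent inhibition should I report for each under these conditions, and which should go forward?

Fluorophosphonates react with the activated serine of a working serine hydrolase, which in GlpG is Ser201, assisted by His254. The covalent label survives SDS, so band intensity reports how much active site remained available to the probe.

Labelling elsewhere on the protein could add a signal that no inhibitor removes, but ordinary serines and tyrosines react far too slowly to contribute much with 1 µM probe for 30 minutes at pH 7.4. Your numbers also limit it: with equal loading, compound A leaves only a fifth of the signal. Even if all that remainder were nonspecific, B would move only from 10% to 12.5% inhibition, and neither decision would change.

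Apparent inhibition is 100 × (1 − compound signal/DMSO signal). Report **80% for A and 10% for B**, with the spread of your triplicates, specifying 100 µM compound, 30 minutes of preincubation and 30 minutes of labelling. Take A forward to a full concentration series and drop B.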